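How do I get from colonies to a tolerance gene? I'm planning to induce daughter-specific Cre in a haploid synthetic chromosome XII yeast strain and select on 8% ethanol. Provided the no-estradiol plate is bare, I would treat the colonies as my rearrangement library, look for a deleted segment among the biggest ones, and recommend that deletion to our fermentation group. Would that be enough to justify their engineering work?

Treating the plate as a rearrangement library and crediting whichever deletion turns up assumes that rearrangement is why the cells survived. With your strain and selection, many colonies grow without any detectable rearrangement, even beside a bare control. Roughly three quarters look unchanged by PCR, and most of those sequenced are clean too. A deletion in a big colony could therefore be incidental.

Start by retesting about 20 random colonies on ethanol with the parent, comparing PCR products across the loxPsym recombination sites. Tighten selection if tolerance disappears. If many look parental, sequence several, and expand your PCR panel if it missed changes.

If they are clean, genotype every candidate or repeat with a heritable Cre reporter, a cassette whose inversion turns on LEU2 in a leucine-requiring host. Select on leucine-free medium and 8% ethanol together. In this background you get few colonies, but most or all are rearranged.

Genotype your keepers, backcross to see which change follows tolerance, and rebuild it in the parent. Recommend the deletion once that rebuilt strain proves tolerant.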